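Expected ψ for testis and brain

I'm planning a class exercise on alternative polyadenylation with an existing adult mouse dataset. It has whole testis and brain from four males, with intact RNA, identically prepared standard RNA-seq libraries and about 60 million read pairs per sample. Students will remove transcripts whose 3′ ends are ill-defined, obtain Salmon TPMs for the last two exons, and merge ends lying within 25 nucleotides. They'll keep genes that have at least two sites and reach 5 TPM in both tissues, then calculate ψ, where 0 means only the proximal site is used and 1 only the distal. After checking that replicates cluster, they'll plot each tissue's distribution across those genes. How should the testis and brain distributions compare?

Your libraries don't target transcript ends, so the main question is whether coverage can resolve site usage. Salmon has to infer it from coverage of the distal extension relative to the shared region. At 60 million pairs, a 5 TPM gene should give very roughly 150 to 300 fragments per kilobase. Extensions of several hundred bases to a few kilobases therefore supply tens to hundreds of informative fragments, giving per-gene uncertainty in ψ of roughly 0.1. Sites separated by less than a fragment length will be noisier, but over thousands of genes this mostly broadens the distributions. With intact RNA and identical preparation, positional bias should be similar in both tissues.

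Against that, the biological contrast is among the strongest in the mouse. Adult testis is dominated by spermatocytes and spermatids, which favour proximal sites, while neurons favour long 3′ UTRs. Responsive genes can differ by roughly 0.2 to 0.5, mostly in the same direction. Somatic cells, glia and your shared-expression filter will soften that contrast without erasing it.

Expect testis to be shifted toward lower ψ and brain toward higher ψ, with broad, overlapping distributions and clearly different medians. Plotting brain minus testis for each gene should show a clear excess of positive values.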